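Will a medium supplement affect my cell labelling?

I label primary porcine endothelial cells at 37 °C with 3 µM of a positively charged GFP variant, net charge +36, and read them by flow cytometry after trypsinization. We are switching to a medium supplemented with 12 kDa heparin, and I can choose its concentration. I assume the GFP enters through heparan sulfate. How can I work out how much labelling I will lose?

One long heparin chain can bind more than one cationic protein, and the bound protein can still enter cells. When there are too few sites to go around, the mixture may assemble into micrometre-sized particles that cells seem to engulf efficiently. You could gain severalfold in signal where a calculation based on free GFP predicts a loss.

Start by converting each candidate dose to µM chains, dividing µg/mL by 12. Divide your 3 µM GFP by that figure to get the ratio R. Next, obtain the number bound per chain, n, by calorimetry, or approximate it from the charges as 55/36, about 1.5. Thus R equals n near 24 µg/mL, and a competition control, at n/3 or below, starts around 72 µg/mL.

The essential experiment is a dose curve across that range, such as 0, 3, 8, 24, 75 and 150 µg/mL in your actual medium. Expect inhibition at the top. Elsewhere the direction is open, since reports conflict and some cationic peptides are blocked by very little heparin. Decide on replication once you have seen the curve.

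Alongside it, use dynamic light scattering to compare GFP alone with mixtures from each end of the range. Give the cells those mixtures without centrifuging or filtering them.

If a dose brightens the cells, repeat it at 4 °C with an equally cold heparin-free control. With endocytosis halted, heparin should now reduce entry. Then try a fragment about 20 sugars long at 37 °C, which should give no boost if it forms no particles. Credit aggregate endocytosis only when the scattering, cold and fragment results agree, because the mechanism rests on sparse evidence and your GFP may show simple competition.

Brighter cells may merely hold more GFP in endosomes. They also leave your heparan sulfate assumption open, so check that separately with heparinases.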